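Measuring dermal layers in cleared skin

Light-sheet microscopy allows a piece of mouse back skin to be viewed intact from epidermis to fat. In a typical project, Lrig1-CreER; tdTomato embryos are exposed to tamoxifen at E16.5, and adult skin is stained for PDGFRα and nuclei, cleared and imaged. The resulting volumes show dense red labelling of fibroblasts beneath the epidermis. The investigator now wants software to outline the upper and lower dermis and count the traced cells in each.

Draw the boundaries from anatomy, with the reporter channel switched off. Letting the red signal define the upper dermis can add a whole layer to it, because the labelled territory depends on induction efficiency. A sparse trace chiefly picks out arrector pili and dermal papillae. An efficient one also labels papillary dermis, accumulates in follicle sheaths and includes reticular fibroblasts, with scattered Sca1+ cells in an otherwise largely negative fat layer.

Establish efficiency in a pilot litter, since dose alone does not predict it. Segment papillary dermis, reticular dermis and fat using tissue structure, and give the sheaths, papillae and muscles their own masks. Then restore the red channel and divide double-positive cells by all PDGFRα+ cells within each fibroblast compartment, animal by animal. Tally mature adipocytes separately. Take negative training examples from uninduced skin at matching depths, so that the software does not learn to erase true reticular cells.

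This pattern is known mostly from sections of a few adult mice, and its cause is unsettled. Measure the reticular share in your own material, particularly in younger skin.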